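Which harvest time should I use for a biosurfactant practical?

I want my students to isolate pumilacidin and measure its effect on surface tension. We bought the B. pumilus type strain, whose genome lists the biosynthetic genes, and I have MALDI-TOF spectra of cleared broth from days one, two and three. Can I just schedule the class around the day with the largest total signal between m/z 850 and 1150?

Type and laboratory strains can lack their signature lipopeptide despite carrying its genes, and yours may yield no detectable pumilacidin. Your total could mostly reflect bacillibactin (883.4, 905.4, 921.4), which is common in supernatants. Pumilacidins stay mainly on cells, so extract those with 50% acetonitrile containing 0.1% trifluoroacetic acid, alongside a confirmed producer. Look for a 14 Da ladder around 1050–1150 and verify it by fragmentation. Evidence covers few strains, so check several media and times. If only the producer shows the ladder, schedule your practical around that strain.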